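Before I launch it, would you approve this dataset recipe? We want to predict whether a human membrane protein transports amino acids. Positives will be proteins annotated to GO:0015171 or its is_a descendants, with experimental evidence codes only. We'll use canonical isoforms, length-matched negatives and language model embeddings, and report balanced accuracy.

Most people would worry about unreliable electronic annotations, but your evidence filter excludes those.

The less visible step is the promotion of specific labels to a general one. An experiment establishes what an item does, while the classification decides what else it gets called. A mistake in the classification therefore survives the strictest standard of evidence.

Here, a well-characterised glutamate receptor could become a positive, and the model would be rewarded for calling it a transporter. With 18 human ionotropic receptor genes, contamination of 10–20% is plausible, though only an estimate.

The source is an incorrect is_a link, present in the 2025-03-16 GO release, that places glutamate-gated ion channels (GO:0004970) within your class. Glutamate binds, but inorganic ions cross.

Add a step ahead of collection. Test the contributing definitions in your release for actual amino acid passage, and delete that term, its descendants and any other failing branch from the allowed list. Select positives using unpropagated annotations, and verify by family that the receptors have gone before you train.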